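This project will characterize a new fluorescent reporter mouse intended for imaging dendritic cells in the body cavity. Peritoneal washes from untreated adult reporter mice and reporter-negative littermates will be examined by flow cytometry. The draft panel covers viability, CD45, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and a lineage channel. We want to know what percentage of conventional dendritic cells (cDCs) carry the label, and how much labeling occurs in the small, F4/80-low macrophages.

Reference populations will be defined with RELMα added to the panel. Among F4/80-low MHCII+ cells, those coexpressing CD115 and CD11c comprise both monocyte-derived macrophages and apparent cDCs. If CD115 alone defined macrophages, correctly labeled cDCs would be scored as off-target expression. Neither CD64 nor CD206 separates the two adequately.

1. We will surface-stain in the cold to protect CD115, then fix, permeabilize and stain for RELMα. An unfixed aliquot will show whether processing reduces reporter fluorescence.
2. An identically processed tube lacking only anti-RELMα will set the RELMα boundary. Littermates will set the reporter boundary.
3. We will select live CD45+ singlets negative for CD3, CD19, Ly6G and Siglec-F, remove F4/80-high macrophages and Ly6C+ MHCII− monocytes, and display F4/80-low MHCII+ cells by CD115 and CD11c.
4. The cDC reference will combine CD115− CD11c+ cells, including CD11b− ones, with RELMα− double-positive cells.
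5. The macrophage reference will combine all CD115+ CD11c− cells with RELMα+ double-positive cells.
6. For each animal, labeling will equal reporter-positive events divided by total events in each reference population. The two double-positive fractions will also be reported separately.
7. We will verify that monocytes and CD115− cDCs essentially lack RELMα and that CD115+ CD11c− cells show staining. Ly6C+ events in the RELMα− double-positive gate will be treated as probably monocyte-derived, and CD115− CD11c− events will be listed as unassigned.
8. If RELMα resolution is poor, we will calculate labeling twice, placing all double-positive cells in each lineage in turn.

Support for this division is limited, and the RELMα− fraction may not be pure. Unexpected labeling there will therefore be followed up by testing Flt3L or CCR2 dependence. Our conclusions will cover resting mice only, because type 2 cytokines induce RELMα and inflammation brings in monocytes that lack it.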